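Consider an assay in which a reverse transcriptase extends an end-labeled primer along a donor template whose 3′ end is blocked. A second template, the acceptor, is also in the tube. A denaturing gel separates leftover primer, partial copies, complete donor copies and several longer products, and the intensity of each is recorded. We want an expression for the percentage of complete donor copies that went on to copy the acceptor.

Each molecule carries one label, so intensity counts molecules regardless of length. Let U be the completed, unswitched signal, including non-templated additions.

A longer molecule can arise in three ways. A completed copy can continue into acceptor. It can instead enter another donor, internally or at the blocked end. Finally, free primer may initiate directly at a template end. These routes can give overlapping lengths, so even a correctly sized band does not establish acceptor switching.

Sequence distinguishes them. Excise every longer region, of intensity I, and sequence it without selecting for acceptor. Let a be the fraction of its reads from the first route, and c the fraction from the first two together.

The region then contributes I × a acceptor switches and I × c properly primed, completed copies. Summing gives:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].

Counting by size assumes a = c = 1. If c is one but a is one half, that doubles the answer.

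Mixed bands are documented for one group II intron enzyme, and this unvalidated formula assumes unbiased read recovery. Check that a no-acceptor reaction roughly matches the inferred donor-derived signal.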